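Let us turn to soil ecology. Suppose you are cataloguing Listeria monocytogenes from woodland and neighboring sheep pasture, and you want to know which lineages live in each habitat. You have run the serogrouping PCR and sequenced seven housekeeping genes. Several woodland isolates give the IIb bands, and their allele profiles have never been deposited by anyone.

You will be tempted to write down lineage I, and for most IIb isolates you would be right. But those bands tell you that a gene called ORF2819 is present, and some members of lineage III have it too. Run the reaction ten times with perfect controls, and you will still misfile them. Nor can you dismiss lineage III as a rarity. It can be common in fruit packinghouses, for instance. Whether it is common in your woodland is something you have to find out.

So let those unfamiliar profiles send you to the sequences. Does the isolate share six of seven alleles with a member of an established clonal complex? Then it normally takes that lineage. If it stands alone, join its seven sequences end to end, align them with representatives of all four lineages, and draw a neighbor-joining tree. A clear cluster gives you the lineage, whatever the gel suggested. A poorly supported branch, or genes that disagree, calls for a genome. Only then should you compare your habitats.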